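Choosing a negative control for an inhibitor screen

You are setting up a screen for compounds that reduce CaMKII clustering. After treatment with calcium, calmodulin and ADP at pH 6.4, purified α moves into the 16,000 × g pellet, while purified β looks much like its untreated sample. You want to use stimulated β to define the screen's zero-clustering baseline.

Do not assign β that role. It forms clusters that mostly stay suspended at 16,000 × g, probably because they are smaller or looser than those of α.

To check your preparation, pre-clear the stock at 100,000 × g for 45 min. Then spin induced and non-induced reactions at 100,000 × g for 30 min, keeping both runs at 4 °C. Compare pellet/(pellet + supernatant). An induced increase means that β clusters, although you should expect less than with α. Define the screen's baseline with non-induced samples of the isoform being screened.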